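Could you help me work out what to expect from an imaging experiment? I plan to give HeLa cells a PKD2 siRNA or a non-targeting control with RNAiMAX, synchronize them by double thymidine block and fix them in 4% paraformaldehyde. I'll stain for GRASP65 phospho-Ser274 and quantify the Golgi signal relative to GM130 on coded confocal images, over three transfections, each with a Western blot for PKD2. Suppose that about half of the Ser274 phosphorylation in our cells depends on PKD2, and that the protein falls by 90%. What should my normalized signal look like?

We can set the control at 1 and split it in two. The PKD2-independent half stays, while a tenth of the dependent half survives, giving 0.5 plus 0.05 if phosphorylation scales with kinase abundance.

Could the siRNA silence something else? It could, and a non-targeting control doesn't share its seed sequence. But to move our answer much, it would have to substantially alter this site's kinases or phosphatases, GM130 or cell-cycle progression. Most seed effects are modest, and nothing here points to such a hit. A second siRNA would strengthen the attribution without changing our forecast.

Now we consider the handling. RNAiMAX can stress cells and paraformaldehyde can mask epitopes, but both arms receive them, so proportional effects cancel. Thymidine matters more because it holds cells at G1/S, whereas this phosphorylation rises in G2. We should fix at a matched stage, roughly eight hours after release for G2. That gives us a useful signal without altering the arithmetic.

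We should expect a background-corrected phospho-Ser274/GM130 ratio of about 0.55 of control, a drop of roughly 45%. It could sit somewhat higher if the remaining PKD2 does more than its proportional share.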